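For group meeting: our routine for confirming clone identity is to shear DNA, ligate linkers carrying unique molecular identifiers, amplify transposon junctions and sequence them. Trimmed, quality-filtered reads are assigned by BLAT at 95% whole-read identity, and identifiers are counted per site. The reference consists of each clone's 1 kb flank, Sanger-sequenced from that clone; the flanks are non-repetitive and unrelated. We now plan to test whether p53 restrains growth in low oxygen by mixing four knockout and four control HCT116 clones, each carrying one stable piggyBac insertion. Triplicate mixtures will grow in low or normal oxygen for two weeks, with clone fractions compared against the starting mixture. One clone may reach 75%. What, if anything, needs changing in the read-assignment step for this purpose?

The routine has so far only had to say which clone is present, and now it has to say how much, so let's see where assignment could distort a proportion.

My first thought is that the 95% cutoff might reject more reads from some clones than others. That could happen if their flanks differed from the reference, but each reference was sequenced from the clone itself. Leftover linker or transposon sequence would count against whole-read identity, but the reads are trimmed. That leaves sequencing error. A 100-base read can carry five mismatches, while quality-filtered reads should average around one or fewer, so losses should be small.

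Suppose one flank is awkward anyway, and loses a tenth of its molecules through short fragments or poor alignment. It should lose the same tenth in the starting mixture and in both oxygen conditions, because its sequence doesn't change with growth. That factor cancels when you follow knockout-to-control ratios from start to finish.

What about the dominant clone spilling into the others? At 75%, it leaves the other seven averaging about 3.6% each, and some could be much rarer, so a leak would matter. But a read would have to match the wrong flank at 95% along its whole length. Unrelated, non-repetitive sequences come nowhere near that, and a few sequencing errors won't bridge the gap. A stray ligation product should simply fail to match. With one stable insertion per clone, there are also no new junctions expected that the reference would miss.

Could anything saturate? Going from 12.5% to 75% is a sixfold rise, but BLAT judges each read independently, so the millionth read from a site is treated just like the first. Identifiers can collide, though that belongs to the counting afterwards and depends on their diversity. For scale, ten random bases give about a million labels, so ten thousand molecules at one site would be undercounted by only about half a percent. No alignment setting would affect that. The other clones' fractions will also fall as one takes over, but that is a real change in the mixture, which assignment should report faithfully.

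So I don't see anything that needs changing in read assignment. Keep the clone-specific references and the 95% cutoff, and go ahead.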